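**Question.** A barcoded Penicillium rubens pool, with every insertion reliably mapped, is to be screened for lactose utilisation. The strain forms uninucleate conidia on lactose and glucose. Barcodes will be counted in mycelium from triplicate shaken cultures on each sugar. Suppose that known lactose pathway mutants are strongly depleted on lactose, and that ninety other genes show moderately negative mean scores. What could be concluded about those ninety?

**Model answer.** One might first fear that barcodes have been assigned to the wrong genes, but the insertions are reliably mapped.

More important is that the competitors grow as coherent bodies and are sampled by mass. Without repeated separation and mixing, random differences in establishment can be carried through to the harvest. Very large genetic effects may still show above this scatter while smaller ones are lost in it.

The known pathway mutants are those large effects, so their depletion doesn't validate the moderate scores. Many of the ninety could simply have had unlucky germlings. This probably happens in Trichoderma atroviride, where liquid cultures reveal known genes even though replicate scores correlate at around 0.1. New conidia from agar give roughly 0.6. That is a slender basis for predicting another species, but enough to regard the ninety as unconfirmed.

The first check is to plot all gene scores from each flask against those from its replicates. A shapeless cloud would mean that most scores are noise.

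The preferred follow-up is a plate assay that begins and ends with spores. Fresh conidia are divided into a reference sample and inocula for minimal agar with 1% lactose or 1% glucose. Mature new conidia are collected and mixed within each replicate, and the correlations are checked again. Because sporulation now contributes to fitness, a gene merits confirmation with individual mutants when it is depleted against both the reference and the matched glucose control.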